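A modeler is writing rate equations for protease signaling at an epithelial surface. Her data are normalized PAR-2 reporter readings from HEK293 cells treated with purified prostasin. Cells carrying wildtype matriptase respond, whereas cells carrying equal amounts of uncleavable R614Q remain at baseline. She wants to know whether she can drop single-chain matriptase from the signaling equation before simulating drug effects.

As a bookkeeping approximation, write the firefly/Renilla ratio as

R = B(p) + a(p)C + z(p)Z,

where p is the prostasin condition, B is background, and C and Z are cleaved and zymogen matriptase.

For R614Q, C = 0, so her result implies only that z(soluble) is near zero. Wildtype can respond through C, so its success says nothing about z. Equal expression checks abundance alone. Her epithelial model needs z(anchored), which is substantial: with anchored prostasin, R614Q roughly matches wildtype.

She must therefore measure that condition. Cotransfect full-length active prostasin, matriptase, HAI-1 and PAR-2 at 100 ng each, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. Hold HAI-1 fixed because it affects the two forms unequally. Since B depends on p, calculate

F = R(variant, p) / R(no matriptase, p).

Expect F near one with S805A matriptase, S238A prostasin or no prostasin. If R614Q rises above these controls, retain the zymogen term.

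That term remains empirical. It rests on one overexpressed mutant, may partly reflect dose and timing, and does not identify the protease cutting PAR-2.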